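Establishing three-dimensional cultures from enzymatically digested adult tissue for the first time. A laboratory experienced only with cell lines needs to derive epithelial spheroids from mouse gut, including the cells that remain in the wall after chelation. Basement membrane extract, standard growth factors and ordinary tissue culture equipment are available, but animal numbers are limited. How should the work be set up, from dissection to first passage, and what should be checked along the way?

Practise on surplus tissue, then culture both fractions from one mouse, with crypts as your positive control. Let wall cells attach to set gel before covering them, as direct embedding often fails.

1. Open, wash and chop 10 cm of jejunum, keeping it cold.
2. Rock in 5 mM EDTA/PBS for 30 minutes on ice. Shake, strain (70 µm) and check for crypts.
3. Rinse and mince the remaining wall. Digest in DMEM with collagenase and dispase (start at 1 mg/mL each, 37°C, about 30 minutes), stopping when clusters appear.
4. Strain and wash twice in medium with 2 mM EDTA, then twice in PBS with 10% serum (300 g, five minutes).
5. Set drained crypts in 30 µL domes of ice-cold extract at two densities (37°C, 15 minutes).
6. Spread wall cells in 250 µL medium over 150 µL set extract (24-well plate). After one hour at 37°C, gently remove the liquid, check attachment, add 100 µL extract and let it set.
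7. Feed EGF/Noggin/R-spondin (50/100/500 ng/mL) in Advanced DMEM/F12 with B27, glutamine and antibiotics every two days, initially adding 10 µM Y-27632. Withdraw growth factors from wall cultures after 48 hours, or they darken.

Expect budding crypts and clear wall-derived spheres by day six. Split mechanically 1:2 into ordinary domes around day seven, checking that spheres keep growing as fibroblasts disappear.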